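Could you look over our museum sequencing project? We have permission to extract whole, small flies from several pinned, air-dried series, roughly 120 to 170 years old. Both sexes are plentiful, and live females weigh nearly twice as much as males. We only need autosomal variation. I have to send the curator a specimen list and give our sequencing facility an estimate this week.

Your reads will come from whatever DNA escaped decay while each fly dried and then survived storage. Heavier bodies may stay damp longer, which could explain why picking them for their extra tissue can backfire. Preservation appears to be the stronger influence, and even a 1 mg male can provide enough DNA.

Here is my plan.

1. Fill the list with males, adding females only where a series runs short.
2. Tell the facility that about one male in ten, and one female in every two or three, may need extra reads. Add those counts to size your contingency.
3. Begin with a low-depth run of paired 50 bp reads. Support for the sex difference is slim and reports conflict, so include a few females alongside males from the same series. Let their insert lengths, mapped fractions and duplication correct the estimate.
4. After full sequencing, extend libraries that miss 10× depth or 80% breadth, provided they still offer new molecules.
5. Retain persistently weak genomes as one allele per site, using the commonest base.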